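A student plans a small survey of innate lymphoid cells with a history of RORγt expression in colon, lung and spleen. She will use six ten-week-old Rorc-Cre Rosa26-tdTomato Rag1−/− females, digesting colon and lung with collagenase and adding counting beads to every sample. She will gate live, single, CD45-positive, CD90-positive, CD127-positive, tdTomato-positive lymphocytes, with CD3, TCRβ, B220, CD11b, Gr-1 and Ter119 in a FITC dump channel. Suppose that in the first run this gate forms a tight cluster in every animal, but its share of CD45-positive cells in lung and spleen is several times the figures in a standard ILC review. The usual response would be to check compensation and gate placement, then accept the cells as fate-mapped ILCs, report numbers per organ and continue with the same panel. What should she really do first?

Before treating the excess as an error, we should ask what else could fill this gate. In an ordinary Rorc-Cre mouse we would worry about T cells, because they pass through a RORγt-positive thymic stage, carry CD90 and CD127, and can slip past a weak dump stain. Here Rag1 deficiency stops them before that stage and removes mature T cells altogether, so they cannot supply a severalfold excess.

Next we should look at the denominator, since the review's figures probably come from immunocompetent mice. If T and B cells typically make up 85% of splenic leukocytes, removing them raises every remaining share nearly sevenfold without adding one ILC. In lung, assuming 40 to 50%, we get up to about twofold. That leaves some of the lung excess unexplained, but the calculation ignores the ILC expansion common in Rag-deficient mice, where competition for cytokines is reduced. Fate mapping also includes cells that have switched RORγt off, and digestion changes recovery. We therefore have no real discrepancy with the review.

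Could other cells still contribute? Myeloid cells would have to escape the dump and also carry CD90, CD127 and tdTomato, which is unlikely to yield a tight lymphocyte cluster. Most conventional NK cells lack both CD127 and the fate label, and excluding NK1.1 would discard former ILC3s that we want. Germline reporter recombination would make essentially every leukocyte red, which would be obvious during ordinary gate review. Spillover could shift the boundary, but the routine compensation check covers that.

We can be fairly confident that the usual response is right. She should check compensation and gate placement, accept the cells as fate-mapped ILCs, report bead-derived numbers per organ as values for Rag1-deficient mice, and continue with the same panel.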